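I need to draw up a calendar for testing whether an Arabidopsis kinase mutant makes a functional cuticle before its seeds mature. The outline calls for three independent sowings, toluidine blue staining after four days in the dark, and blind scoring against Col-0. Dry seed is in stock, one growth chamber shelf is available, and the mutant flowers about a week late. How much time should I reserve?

The outline would fit into a few weeks, but only because it lets a later stage stand in for the one in question. If a property changes between the two, repetition just makes me more confident of the wrong date. Seedlings can be permeable when the embryos they came from were not, possibly because elongation stresses a weak cuticle. Three concordant sowings might therefore persuade me of a defect in the seed that isn't there.

So I must budget a few months for flowering plants and embryo dissections, sowing the mutant a week early so that I can mark flowers on both genotypes together. First comes a wild-type staining series, to find the age at which embryos are full-sized, still immature and largely unstained. I can't save days by harvesting when the cuticle first looks continuous, since dye exclusion only starts around mid torpedo, and a slow mutant could look defective.

Then I'll book three parallel harvests, confirming stage each time. Undamaged embryos get one minute in 0.05% toluidine blue with 0.4% Tween 20 and five rinses. I'll allow time to dissect plenty, because a real defect may show in only about half.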